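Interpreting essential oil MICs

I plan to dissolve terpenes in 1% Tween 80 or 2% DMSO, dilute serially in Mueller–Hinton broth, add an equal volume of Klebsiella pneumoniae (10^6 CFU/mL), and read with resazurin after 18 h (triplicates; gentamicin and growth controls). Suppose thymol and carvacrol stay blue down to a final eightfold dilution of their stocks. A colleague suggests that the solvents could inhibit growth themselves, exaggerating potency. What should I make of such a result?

The solvents are diluted along with the terpenes, so a final eightfold dilution leaves 0.125% Tween 80 or 0.25% DMSO. Inhibiting Klebsiella generally takes several percent DMSO or more, at least tenfold above this level, and the organism tolerates Tween 80 well. Even the first possible well, at 0.5% Tween or 1% DMSO, should support growth. Keeping resazurin blue requires nearly complete suppression, which neither vehicle is likely to approach.

Tween does have another effect, since it remains above its critical micelle concentration and can hold thymol and carvacrol away from the bacteria. Evaporation and uptake into plastic also lower the free concentration. As a rough estimate, these losses could shift the endpoint by a doubling dilution or two, but they would make the compounds look weaker and cannot explain away inhibition.

The dye could mislead if the compounds prevented its reduction in an otherwise grown culture. These phenols do disrupt membrane energetics, but that is part of their antibacterial action, and a population that had grown for 18 hours would be unlikely to leave the dye blue. It would also be visibly turbid.

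Provided the growth and gentamicin controls behave, the result indicates real inhibition by thymol and carvacrol, with an MIC of one eighth of each stock concentration under these conditions. A matching solvent-only series would document this for the colleague and should turn pink throughout. Each MIC should be reported with its vehicle, and any claim of killing would require subculture.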